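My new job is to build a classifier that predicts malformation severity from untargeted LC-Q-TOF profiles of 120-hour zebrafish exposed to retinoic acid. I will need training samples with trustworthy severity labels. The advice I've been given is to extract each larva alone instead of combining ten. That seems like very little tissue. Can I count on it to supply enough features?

Yes, it can supply about as many quality-filtered features as ten on a sensitive instrument, but labs' results differ, so I must confirm ours. It certainly keeps each label attached to its own profile, whereas mixed pools blend the metabolically distinct severe cases with the rest.

I'll run five singles against five pools of ten siblings, with blanks, reinjections and dilutions. If the metabolites I need persist with tolerable scatter, I'll train on individually scored larvae. If they don't, I'll train on the smallest workable pools of equal severity.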